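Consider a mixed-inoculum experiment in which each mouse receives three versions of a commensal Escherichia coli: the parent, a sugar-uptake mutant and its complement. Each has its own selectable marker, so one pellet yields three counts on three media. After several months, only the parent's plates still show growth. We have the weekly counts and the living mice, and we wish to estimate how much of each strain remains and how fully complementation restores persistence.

Begin with how a count arises. A sample of mass m containing C CFU/g is suspended in volume V and diluted D-fold. Plating volume v gives an expected colony count of

n = C × m × v ÷ (D × V).

Rearranging gives C = nDV/(vm), and setting n = 1 gives the detection limit, L = DV/(vm). Smaller samples therefore have higher limits.

For a pellet, C is the fecal concentration F. Our question concerns G, the concentration in a gut segment. Write F = sG, where s is an unknown ratio that may vary with strain, segment and day. A blank plate suggests only that F < L, and hence G < L/s. Without s, we have no upper bound on G, and further pellets cannot supply one. Nor need s cancel between strains sharing a mouse.

This matters because G can be ten to a hundred times the fecal limit after months of blank plates. A complement missing from feces can resemble its parent internally. We must therefore measure G directly.

1. Retain all mice to one endpoint, whatever their counts, and collect feces just before necropsy.
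2. Recover proximal small intestinal, ileal, cecal and colonic contents separately, avoiding carryover.
3. Weigh, homogenize, dilute and plate each on the same three media, then calculate C and L.
4. Report loads and fractions positive by strain and segment. Kruskal–Wallis and Dunn's tests suit separate groups, but strains sharing mice need a paired analysis, such as Friedman's test.
5. Evaluate rescue separately for shedding duration, load and distribution. Nonsignificance does not establish equivalence.
6. Pair each mouse's F and G values, verifying colony identity before reporting carriage without detectable shedding. Check any plasmid-based selection against a chromosomal marker. Report wholly negative animals as undetected at those sites and limits.

The algebra shows that hidden carriage is possible without predicting its frequency. Direct evidence is limited to one strain background, so use step 6 to establish it for yours.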